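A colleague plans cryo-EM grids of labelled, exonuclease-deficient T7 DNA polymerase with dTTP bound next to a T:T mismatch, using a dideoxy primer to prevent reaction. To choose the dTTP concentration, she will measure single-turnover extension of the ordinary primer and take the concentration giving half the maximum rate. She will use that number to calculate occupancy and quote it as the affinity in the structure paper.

That number should be reported as Km. For this complex it is more than tenfold above the dideoxy primer's net Kd, notwithstanding a good hyperbola and rapid release, so she would underestimate occupancy.

She should titrate the dideoxy complex by fluorescence under grid conditions, starting at Km/50 or below and continuing until the signal, corrected for inner filtering, flattens. Normal-primer affinity likely lies between the two values and needs binding traces fitted alongside product formation. For the grids, she should choose dTTP on the titration plateau and quote the Kd as the dideoxy complex's.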